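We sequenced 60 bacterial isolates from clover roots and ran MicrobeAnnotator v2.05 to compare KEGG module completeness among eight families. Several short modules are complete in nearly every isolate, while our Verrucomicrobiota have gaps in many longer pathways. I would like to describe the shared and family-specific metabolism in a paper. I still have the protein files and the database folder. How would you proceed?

Both patterns could come from annotation. MicrobeAnnotator v2.05 lets any hit through when a KOfam profile has no score threshold, and one false KO can complete a short module. Meanwhile, existing thresholds can reject real Verrucomicrobiota homologs.

Begin with ko_list in your database folder. Strip every KO with a nonnumeric threshold from all isolates, including calls credited to KOfam. To retain one, search its profile against the sequences it was built from and use their minimum score as the cutoff. Failing that, call its modules unassessed. Elsewhere, retain hits that pass their thresholds.

Next, rerun the search without filtering. For proteins still unnamed, gather matches reaching half the threshold with e-values no greater than 1e-5. Annotate the protein only if these matches identify a single KO.

Recompute completeness, taking the accepted match with the smallest e-value per protein, and see which patterns survive each change. Trace any short module that remains universal to its hits. Recovered enzymes may use related substrates, so examine reference alignments, conserved domains and nearby genes before making claims.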